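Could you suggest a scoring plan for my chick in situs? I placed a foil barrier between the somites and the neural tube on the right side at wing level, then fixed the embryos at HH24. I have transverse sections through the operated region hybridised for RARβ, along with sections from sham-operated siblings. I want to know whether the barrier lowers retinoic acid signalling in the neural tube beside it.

Go ahead with your RARβ slides. That gene misleads in the late tailbud, where it stains weakly despite active signalling and you would need Crabp2. Your sections are of wing-level neural tube, where RARβ is a useful readout, so you need no new probe.

Code the slides so that you score them blind. In each section, record the right side as weaker than, equal to or stronger than the left. Summarise by embryo and compare with shams developed in the same batch. Consistent weakening beside the barrier supports reduced signalling.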